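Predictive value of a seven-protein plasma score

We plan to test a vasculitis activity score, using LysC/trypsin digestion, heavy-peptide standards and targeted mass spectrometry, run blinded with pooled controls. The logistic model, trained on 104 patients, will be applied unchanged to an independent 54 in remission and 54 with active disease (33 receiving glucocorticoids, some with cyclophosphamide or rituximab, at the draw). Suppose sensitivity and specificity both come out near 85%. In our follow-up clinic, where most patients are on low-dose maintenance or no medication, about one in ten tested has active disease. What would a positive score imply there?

Let's put 1,000 clinic patients on the board. Of 100 with active disease, we flag 85. Of 900 in remission, we flag 135. So 85 of 220 positives, or 39%, are real.

Now we ask whether those rates transfer. Heavy standards correct measurement variation, but they cannot cancel treatment differences, and 33 of our active patients were on glucocorticoids. Could we be detecting the drugs? A pure drug detector would flag those 33 plus about three of the other 21, giving 67% sensitivity. We are supposing about 46 of 54, so even if every treated patient scored positive, 13 of the other 21 must have too. That gives roughly 62% sensitivity without glucocorticoids at worst in this sample, lowering our predictive value only to about 31%. If treatment instead suppresses the markers, perfect sensitivity in untreated patients would raise it only to 43%. Neither changes the interpretation, provided our remission group resembles the clinic's.

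A positive score therefore implies roughly a 40% chance of active disease, up from 10%. We should follow it with clinical assessment, but not escalate treatment on the score alone, since about three in five positives will be false.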